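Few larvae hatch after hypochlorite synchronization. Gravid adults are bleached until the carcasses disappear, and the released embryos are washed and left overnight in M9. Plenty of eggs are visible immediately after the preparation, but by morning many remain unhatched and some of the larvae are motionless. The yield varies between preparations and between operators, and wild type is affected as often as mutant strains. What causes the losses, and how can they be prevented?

Overbleaching is the likeliest cause. By the time every carcass has dissolved, the released embryos have been damaged, and operators judge that endpoint differently.

Use freshly mixed 1% sodium hypochlorite and 0.5 M NaOH, with similar worm pellets each time. Stop when most adults have broken open but fragments remain, usually after 4 to 6 minutes. Immediately fill the tube with M9, spin for 30 to 60 seconds and wash three or four times, since bleaching continues during centrifugation.

Poor overnight aeration can also kill larvae, so rock them at 20°C with ample headspace and at most about five embryos per microliter.

To distinguish the two, plate some embryos straight after washing. Poor hatching there implicates bleaching, while losses only in liquid implicate the incubation. Timed egg lays are a bleach-free fallback.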